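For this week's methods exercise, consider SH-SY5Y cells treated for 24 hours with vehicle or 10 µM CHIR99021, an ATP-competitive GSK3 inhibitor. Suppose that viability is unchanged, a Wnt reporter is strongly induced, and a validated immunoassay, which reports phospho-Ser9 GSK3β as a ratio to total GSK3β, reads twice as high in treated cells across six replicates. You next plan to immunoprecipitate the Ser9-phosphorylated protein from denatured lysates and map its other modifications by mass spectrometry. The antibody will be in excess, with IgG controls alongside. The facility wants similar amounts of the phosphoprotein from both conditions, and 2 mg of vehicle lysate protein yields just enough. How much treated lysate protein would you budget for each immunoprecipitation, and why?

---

The tempting figure is 1 mg, since twice the signal seems to need half the lysate. But your immunoprecipitation recovers phosphoprotein per milligram of lysate, whereas the assay reports phosphoprotein per unit of total GSK3β. Halving the input works only if total GSK3β per milligram stays constant.

Consider what else would double that ratio. Phospho-Ser9 protein could double with the total unchanged, in which case you need 1 mg. It could stay constant while the total halves, in which case you need 2 mg. It could even halve while the total falls to a quarter, requiring 4 mg. All three give the same reading in all six replicates, however well validated the assay is.

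Do your other observations choose between them? Unchanged viability argues against wholesale cell loss but says nothing about the abundance of one kinase. The Wnt reporter supports GSK3 inhibition, but CHIR99021 achieves that by occupying the ATP site, without needing Ser9 phosphorylation. Feedback could raise the phosphorylated pool, as is known to happen with lithium, but I would not assume it for this compound. Twenty-four hours is also long enough for altered synthesis or turnover, and inhibitor binding can change a kinase's stability. A fall in total GSK3β is therefore a real risk, though these data do not demonstrate one.

The capture step worries me less. Denaturation should remove differences caused by binding partners or bound drug, and the IgG controls address nonspecific recovery. Excess antibody means yield should follow input, so it cannot make up a shortfall. With 2 mg of vehicle only just sufficient, a mistaken halving could make modifications seem to vanish with treatment when they have merely dropped below detection.

I would budget 2 mg of treated lysate per immunoprecipitation, and the same for its IgG control. That is a provisional figure, although I am confident the ratio alone cannot justify less. Before committing the samples, compare the phospho-Ser9 signal alone at equal lysate protein, using the raw assay readings if available, and set the final input to 2 mg divided by that fold change.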